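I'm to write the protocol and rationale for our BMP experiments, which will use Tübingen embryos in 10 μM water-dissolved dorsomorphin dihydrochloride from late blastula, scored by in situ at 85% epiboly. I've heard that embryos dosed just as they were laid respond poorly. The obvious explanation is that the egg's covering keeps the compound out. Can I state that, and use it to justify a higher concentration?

I can't do either. Under these conditions, embryos freed from their chorions are moderately dorsalized, and those left inside are affected much less, with the former being the firmer point. Restricted entry is a plausible reason, but it's unproven. The act of removing the chorion might instead make the embryo more sensitive, which would produce the same difference. I therefore have no grounds for assuming that extra drug would compensate.

My rationale will read: "Embryos will be dechorionated before treatment because dorsalization by this formulation is reduced in intact embryos, possibly through limited drug access."

The procedure works whichever explanation is right. I'll remove the chorions from drug and control groups in the same way, dilute the 10 mM aqueous stock a thousandfold at late blastula, and give controls matching water. At 85% epiboly I'll confirm that strong aldh1a2 has spread ventrally and that the ventral patch of cyp26a1 is gone. The protocol will specify chorions off, and the concentration stays at 10 μM.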